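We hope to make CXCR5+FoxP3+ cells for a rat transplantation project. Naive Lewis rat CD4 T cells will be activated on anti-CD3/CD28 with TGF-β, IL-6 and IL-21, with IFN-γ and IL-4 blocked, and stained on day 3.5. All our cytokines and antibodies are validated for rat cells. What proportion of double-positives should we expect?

Species cross-reactivity is the obvious worry, but your validated reagents take care of that. I am more concerned that you need two programmes to coexist while adding a strong stimulus for only one. Signals that steer a cell towards one fate often dismantle a rival fate that is still forming.

In naive mouse cells, IL-6 plus IL-21 does this to FoxP3, leaving almost none by day 3.5, although Tregs isolated from immunised mice resist. I suspect your rat cultures will also yield few double-positives, which could be mistaken for an inability of rat cells to adopt this phenotype. I can't give you a rat percentage.

For mouse cells, the solution is to add less. TGF-β from activation, with IFN-γ and IL-4 blocked and IL-2 neither supplied nor neutralised, gives about 40% or more double-positives in 3.5 days. Test that beside your planned mixture, using the same cell preparation at 4×10⁴ cells per 200 µL well. Start with 5 ng/mL TGF-β and 10 µg/mL of each blocker. Stain for CXCR5 and intracellular FoxP3 on day 3.5. If rats behave like mice, the wells without IL-6 and IL-21 should contain clearly more double-positives, and you should use that condition.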